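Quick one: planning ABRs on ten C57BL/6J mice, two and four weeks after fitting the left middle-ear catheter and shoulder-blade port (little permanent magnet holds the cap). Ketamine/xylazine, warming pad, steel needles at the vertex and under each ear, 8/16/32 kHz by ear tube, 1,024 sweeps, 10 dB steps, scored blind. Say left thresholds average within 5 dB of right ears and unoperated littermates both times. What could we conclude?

The magnet is worth a thought, since it sits fairly near steel needles, but a static field induces no voltage in stationary leads. Breathing could move it slightly, yet that signal is slow and isn't locked to the stimulus, so filtering and 1,024 sweeps should suppress it. To hide a hearing loss, it would have to create a repeatable, level-dependent waveform at ABR latencies, which is very unlikely.

The right ear could also respond to sound meant for the left. With ear-tube delivery, though, crossover is attenuated by tens of decibels, so it could cap a large measured loss but couldn't make it look like 5 dB. Early high-frequency loss in C57BL/6J mice could reduce your sensitivity at 32 kHz, but the littermates control for age, and it only matters if their thresholds approach your maximum output.

You could reasonably conclude that the catheter and port cause no substantial threshold elevation at 8, 16 or 32 kHz at two and four weeks. Give the confidence interval on the left–right difference, since 10 dB steps and ten mice leave room for a shift of a few decibels. The result wouldn't address transient loss before week two or the effects of anything you later infuse.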